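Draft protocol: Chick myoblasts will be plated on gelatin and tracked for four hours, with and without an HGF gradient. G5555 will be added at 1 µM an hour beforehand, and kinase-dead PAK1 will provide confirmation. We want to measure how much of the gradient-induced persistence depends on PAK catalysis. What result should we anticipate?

Comments: Both interventions leave an enzyme that can dock but cannot act. Such a protein may overstimulate its partners, adding a second disturbance to the intended one. In fibroblasts, inactive PAK apparently becomes a scaffold for excess PI3K signalling. Myoblasts might therefore show two matching losses of persistence, both overstating the contribution of catalysis. Labs report different outcomes, including lower phospho-AKT in some cancer lines, so test this locally.

1. Compare drug and vehicle for phospho-AKT over total AKT, cortactin rings and spreading.
2. Add tracking groups with 10 µM LY294002, alone and with G5555, since PI3K inhibition can rescue fibroblasts.
3. Verify that LY294002 alone spares the gradient response, and that co-treatment removes excess signalling while PAK remains inhibited.
4. If those checks pass, provisionally estimate the catalytic contribution from the difference in gradient response between the two added groups.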